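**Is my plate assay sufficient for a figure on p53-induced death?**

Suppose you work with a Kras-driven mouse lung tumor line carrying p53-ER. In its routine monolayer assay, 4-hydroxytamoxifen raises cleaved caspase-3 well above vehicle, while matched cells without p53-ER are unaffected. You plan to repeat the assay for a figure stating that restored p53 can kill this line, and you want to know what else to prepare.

**When to worry.** Trouble arises when a monolayer shows slowed growth without death and is taken to mean that p53 only arrests. Lines from this model can show apoptosis in Matrigel that goes undetected on plastic. That outcome differs from lab to lab, so a negative plate calls for checking both formats against vehicle, with floating cells counted.

**What applies here.** Your monolayers already show apoptosis, and the controls tie it to p53. You only need to show that p53 can kill these cells, so a gel is unnecessary.

**What to do.**

1. Seed the p53-ER line and its matched control at your usual density.
2. Give each 100 nM 4-hydroxytamoxifen or vehicle.
3. Fix at your established time and stain for cleaved caspase-3.
4. Score the positive fraction in all four groups across independent repeats.

Make the figure from the monolayers, and state that restoring p53 induces apoptosis in this line under these conditions.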